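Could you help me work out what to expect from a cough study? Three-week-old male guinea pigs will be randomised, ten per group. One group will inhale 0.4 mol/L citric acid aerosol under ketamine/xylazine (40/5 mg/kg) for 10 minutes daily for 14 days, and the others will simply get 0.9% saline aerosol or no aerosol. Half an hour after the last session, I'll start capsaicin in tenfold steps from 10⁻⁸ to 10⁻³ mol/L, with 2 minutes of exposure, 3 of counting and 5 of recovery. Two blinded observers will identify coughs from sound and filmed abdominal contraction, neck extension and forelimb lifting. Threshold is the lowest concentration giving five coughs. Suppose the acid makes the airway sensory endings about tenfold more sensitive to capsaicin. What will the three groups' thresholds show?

As described, only the acid-treated guinea pig receives ketamine and xylazine. It breathes acid for ten minutes, waits thirty, and meets the first capsaicin dose roughly 45 minutes after injection, probably still heavily sedated. The informative concentrations, roughly 10⁻⁶ to 10⁻⁴ mol/L, arrive 20 to 40 minutes later, whereas full recovery takes roughly two hours or more. Its sensitised endings fire, but the brainstem converts that input into cough poorly, and relaxed muscles weaken the sounds and movements being scored. The controls face the same challenge awake. Losing just one concentration step would erase the tenfold sensitisation, and residual anaesthesia can readily do that. Tolerance over fourteen days may shorten sedation but is unlikely to abolish it.

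The endings may also be temporarily less responsive after the recent acid exposure, although that is probably the smaller effect.

The saline and untreated groups should therefore have similar thresholds, while the acid group will probably match or exceed them, with some animals perhaps never reaching five coughs. To reveal the expected one-step fall, all groups should be challenged fully awake about 24 hours after the last session, and the saline group should receive identical daily anaesthesia.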